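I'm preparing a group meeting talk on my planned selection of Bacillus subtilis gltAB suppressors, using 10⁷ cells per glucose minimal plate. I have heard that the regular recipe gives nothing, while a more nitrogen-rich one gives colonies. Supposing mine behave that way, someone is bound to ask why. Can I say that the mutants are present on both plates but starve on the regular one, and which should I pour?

That explanation is unproven, although the pattern is real. Your inoculum yields no suppressors at 25 mM ammonium sulphate, but does with more ammonium, particularly alongside urea. The aspartase bypass is inefficient and needs more ammonium than the native route. Even so, a fully rebuilt bypass strain grows in medium with only 15 mM ammonium sulphate. Added nitrogen might help fresh mutants establish colonies, or it might let the parent divide a little and generate them. Present both as possibilities, and pour your plates with 134 mM ammonium sulphate and 74 mM urea.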